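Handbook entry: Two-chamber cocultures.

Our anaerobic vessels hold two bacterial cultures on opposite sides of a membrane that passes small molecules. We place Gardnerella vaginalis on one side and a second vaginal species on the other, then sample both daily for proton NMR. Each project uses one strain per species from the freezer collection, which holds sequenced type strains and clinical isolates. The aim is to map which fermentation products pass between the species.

1. Confirm that your exact donor strain secretes each compound of interest before assembling any vessels. Grow it alone in triplicate for about 48 hours and subtract matched sterile medium. In coculture, an absent NMR signal could mean either rapid uptake or no production.
2. Use UPII 315-A as the starting candidate for formate. The customary pick, type strain ATCC 14018, secretes no detectable formate and would erase that link from the map. A premature stop codon in its pyruvate formate-lyase gene is the likely, though unproven, reason.
3. Compare the donor's relevant reading frames with those of other isolates. Interrupted genes still return homology hits, so look for stops, frameshifts and shortened proteins. Type status only settles ties.
4. Include a partner encoding formate dehydrogenase, such as the Eggerthella-like vaginal bacterium, because many isolates leave formate untouched.
5. Run donor-only vessels alongside, allowing about five days for slow partners. These show how much accumulates without a consumer.
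6. Label the map with strain names, because yields may differ among producers.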